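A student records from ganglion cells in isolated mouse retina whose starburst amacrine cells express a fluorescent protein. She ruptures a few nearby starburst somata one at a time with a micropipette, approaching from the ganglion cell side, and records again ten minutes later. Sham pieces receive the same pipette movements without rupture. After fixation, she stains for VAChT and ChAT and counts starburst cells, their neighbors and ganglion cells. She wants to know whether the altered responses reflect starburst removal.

Begin with what produces a count. If a class starts at density D and a fraction k dies, the remaining density is D(1 − k). Shams estimate D, so k = 1 − (treated density / sham density). Attributing an effect to starburst removal requires k to be small for every other class that the procedure could harm.

The classes to count therefore follow from the means of killing. An injected immunotoxin spreads through living retina and kills according to uptake and vulnerability. Even if its antibody stains only starburst cells, k can be just as large for horizontal cells in another layer. That situation calls for vertical sections stained with calretinin or calbindin.

Here, a pipette did the killing, and antibodies arrived only after fixation. Direct injury is confined to the pipette's path, which stops well short of the horizontal cells. The cells at risk are the ones she has already counted.

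She should calculate k for those classes and compare response changes with shams, using animals as replicates. If the neighbors are intact and sham responses are stable, she can attribute the change to starburst removal.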